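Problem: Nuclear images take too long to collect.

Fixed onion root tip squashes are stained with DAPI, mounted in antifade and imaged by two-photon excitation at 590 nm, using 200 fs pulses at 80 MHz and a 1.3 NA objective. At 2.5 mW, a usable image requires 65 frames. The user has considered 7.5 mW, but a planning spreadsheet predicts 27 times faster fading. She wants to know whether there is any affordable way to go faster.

The factor of 27 reveals that the spreadsheet cubes the power ratio, which is unsafe for DAPI. Under these conditions, its bleaching exponent is above 1 and at most 2, so enter 3–9 instead. Signal follows roughly power^1.7, reducing 65 frames to about ten. Multiplying the fading factor by 10/65 gives 0.5–1.4 times the present bleaching for the same photons. Assume the top of this provisional range, or somewhat more because saturation begins around 7 mW. Verify it by comparing fading rate per unit signal on fresh fields at 2.5, 5 and 7.5 mW.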